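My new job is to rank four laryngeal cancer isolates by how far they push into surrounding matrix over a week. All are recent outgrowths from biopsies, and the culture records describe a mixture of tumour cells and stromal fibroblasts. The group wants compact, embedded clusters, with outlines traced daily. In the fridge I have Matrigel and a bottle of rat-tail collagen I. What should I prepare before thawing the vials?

The stroma decides this for me. Collagen activates tumour fibroblasts, and a packed cluster of them can crumple the gel by roughly day five. I could end up ranking the isolates by their pulling strength. The collagen stays in the fridge.

Matrigel with ordinary serum medium would give me little invasion, so the feed has to supply the stimulus. I need equal volumes of complete Endothelial Cell Growth Medium 2 and medium conditioned by cancer-associated fibroblasts. I'll harvest the latter from 80–90% confluent flasks in DMEM/F12 with 10% serum, spin it, pass it through a 0.22 µm filter and use one batch for all four isolates.

For embedding, I'll let 30 µL of 4 mg/mL Matrigel set for two hours in each 96-well position, add another 10 µL, and inject 5,000 cells in 5 µL into the centre while it is still liquid.

I'll record area and perimeter²/(4π × area), which rises from one as outlines become irregular. Few isolates have been grown this way, so each of mine gets a full-week stability pilot first.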